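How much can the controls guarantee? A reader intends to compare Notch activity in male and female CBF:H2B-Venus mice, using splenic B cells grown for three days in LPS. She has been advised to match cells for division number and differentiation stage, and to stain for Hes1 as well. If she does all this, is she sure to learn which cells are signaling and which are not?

No. These steps make the comparison fairer and reveal target expression that Venus misses, but they do not certify a cell's signaling state.

They are needed nonetheless. Without new synthesis, a histone fusion roughly halves at each division. In LPS cultures from these mice, cells further along plasma cell differentiation are also more often Venus-low at equal division number. Even before culture, about half of marginal zone B cells are dim despite high Hes1. A difference in overall brightness between the sexes could thus reflect a different mix of cells.

Matching exposes the dimness associated with differentiation whatever its cause, although it does not convert Venus into a corrected value. Hes1 supplies an endogenous readout, but other pathways also regulate it, so its presence does not prove ongoing Notch signaling.

She should label the cells with a division dye, stain for CD138, B220 and viability at harvest, and compare the sexes within each dye peak and CD138 level. She should measure Hes1 in both Venus fractions, and report evidence of lower Notch activity only where Venus and Hes1 are both lower in matched cells.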